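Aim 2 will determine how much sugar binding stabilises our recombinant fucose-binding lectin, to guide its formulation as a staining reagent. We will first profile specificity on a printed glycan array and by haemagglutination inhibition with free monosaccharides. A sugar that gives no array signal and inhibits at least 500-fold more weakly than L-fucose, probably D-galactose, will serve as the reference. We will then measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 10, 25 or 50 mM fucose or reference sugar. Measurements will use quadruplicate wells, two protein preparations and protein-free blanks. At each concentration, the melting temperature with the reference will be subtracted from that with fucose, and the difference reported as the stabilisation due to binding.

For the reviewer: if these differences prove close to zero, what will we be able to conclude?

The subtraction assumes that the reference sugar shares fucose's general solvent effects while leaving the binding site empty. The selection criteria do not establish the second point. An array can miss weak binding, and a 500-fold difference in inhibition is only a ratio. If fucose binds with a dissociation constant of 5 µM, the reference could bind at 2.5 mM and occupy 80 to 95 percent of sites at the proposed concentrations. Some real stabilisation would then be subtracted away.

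Weak binding at the same site should still leave fucose ahead, but could the reference bind somewhere that neither screen examines? Haemagglutination inhibition reports only on sites that hold the red cell glycans. The array presents sugars tethered through the anomeric carbon, so it would miss a pocket that buries that position. A separate site for free galactose would therefore escape both tests, even if it bound as tightly as the fucose site does. Nothing here shows that such a site exists, but if it does, both sugars could stabilise the lectin and the subtraction could cancel two real effects.

A difference near zero would thus show only that the two sugars give similar melting temperatures. It would not show that binding fails to stabilise the lectin.

I recommend measuring binding of the free sugars by isothermal titration calorimetry before choosing the reference, and accepting only one with little occupancy at 50 mM. Each melting shift should also be reported against lectin in buffer alone before anything is subtracted.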